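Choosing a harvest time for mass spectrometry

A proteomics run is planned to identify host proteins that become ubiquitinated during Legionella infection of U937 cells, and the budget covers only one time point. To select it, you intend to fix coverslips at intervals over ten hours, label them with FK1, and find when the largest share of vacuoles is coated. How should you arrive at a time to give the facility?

Make sure the stain distinguishes coated from uncoated vacuoles before running the series. Simply counting rings treats every obscured coat as missing, which could send you to the wrong harvest time. FK1 generally performs well in intact U937 cells, but outcomes depend on the lab. One group describes cytosol bright enough to hide the coat, and nobody knows why its experience differs.

1. Set up separate 1–2 hour infections with wild-type bacteria and the translocation-defective dotA mutant. Add a coverslip that will receive only secondary antibody.
2. Fix and stain the cells whole. A starting recipe, borrowed from mouse macrophages, is 3.7% formaldehyde for 15 minutes followed by permeabilization with 0.1% Triton X-100.
3. Acquire every image with the same settings and no saturated pixels.
4. Look for distinct wild-type rings and virtually none around dotA. For orientation, a little over half to four-fifths of wild-type vacuoles stain in mouse bone marrow-derived macrophages. If your controls separate clearly, go to step 8.
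5. If the secondary-only coverslip is bright, correct the blocking or imaging and repeat. That background does not come from FK1.
6. If the cytosol is faint but rings are absent, they are unlikely to be hidden. Check the antibody, the permeabilization and whether the cells became infected.
7. If background appears only with FK1 and obscures the wild-type vacuoles, try isolating them. Break the cells gently, spin out the nuclei, and stain vacuoles from the postnuclear supernatant. Process both infections identically and compare them again. The extra handling may lose fragile vacuoles, so it is merely an optional cross-check when whole cells work.
8. Run the series in the preparation that passed, scoring at least 100 vacuoles per replicate at each time.

While neither preparation passes, list recruitment as not assessable and postpone the booking. Once one does, give the facility the time at which coating is consistently highest.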